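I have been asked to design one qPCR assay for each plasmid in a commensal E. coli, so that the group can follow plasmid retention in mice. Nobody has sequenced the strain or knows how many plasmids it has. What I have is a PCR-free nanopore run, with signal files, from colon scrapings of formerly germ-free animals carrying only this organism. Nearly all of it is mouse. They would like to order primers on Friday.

First I must pick out the reads bearing Dam methylation, because my plasmid list depends on what I assemble. Failing to map to mouse does not make a read bacterial. Leftover mouse repeats can close into convincing circles, and primers against one would report a perfectly retained "plasmid" in every animal. E. coli has Dam and mice don't, and I can read that mark without knowing the genome.

I'll redo basecalling with a 6-methyladenine model, hold on to the MM and ML tags, and map to mouse, mitochondria included. At each read's Dam sites, I'll count calls above 0.8 as M and calls below 0.2 as U. My opening rule for unmapped reads is M + U ≥ 3 and M/(M + U) ≥ 0.5. That rule isn't validated, so I'll check that it rejects nearly all mouse-mapped reads before assembling.

A circle earns primers only if it is methylated and matches no mouse repeat. Tiny plasmids might miss my filter, so I'll also search the discards and test any candidates by PCR.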